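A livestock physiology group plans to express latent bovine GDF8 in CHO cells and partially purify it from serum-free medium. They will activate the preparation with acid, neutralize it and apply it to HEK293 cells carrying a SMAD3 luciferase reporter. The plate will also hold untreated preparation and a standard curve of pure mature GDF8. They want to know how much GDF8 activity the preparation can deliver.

**1. Most people would subtract the untreated reading and call the rest GDF8. Why might that mislead?**

That subtraction misses anything else that appears only after acid. Partially purified, serum-free HEK293T medium stimulates this reporter after acid treatment even when the producer cells received empty vector. Whether CHO medium does so is unsettled. If it does, the group will overestimate its GDF8, so it should check first.

**2. How should the group check?**

The essential control is a mock, made by purifying medium from empty-vector CHO cells with identical volumes and fractions. Hold mock and plain buffer at pH 2.5 with HCl for one hour, then neutralize with NaOH. Assay both beside untreated mock at the sample's working dilution, and read after 18–24 hours.

If all three stay at baseline, read the sample normally. If treated buffer responds, correct the neutralization or exchange the buffer, and repeat. If mock responds but buffer does not, assay activated sample and mock with and without 100 nM GASP1, a selective GDF8 and GDF11 antagonist. Confirm that it silences a comparable dose of pure mature GDF8. In HEK293T preparations, GASP1 blocks most of the GDF8 sample's signal and spares the background.

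**3. What should the group do if it finds background?**

For a corrected figure, first try converting responses to concentrations on the standard curve and calculating (concentration without GASP1 − concentration with GASP1) × dilution factor. This estimate is unvalidated, so check that dilutions agree and that standard added to activated mock is recovered.

The protease TLL2 activates HEK293T-derived GDF8 without the raised background. Transfect reporter cells with 50 ng of TLL2 plasmid per well of a 96-well plate, and add latent complex 24 hours later, including mock, GASP1 and no-TLL2 controls. Do not assume complete activation. Keep acid if the background is too small to alter the conclusion, and otherwise move to TLL2.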